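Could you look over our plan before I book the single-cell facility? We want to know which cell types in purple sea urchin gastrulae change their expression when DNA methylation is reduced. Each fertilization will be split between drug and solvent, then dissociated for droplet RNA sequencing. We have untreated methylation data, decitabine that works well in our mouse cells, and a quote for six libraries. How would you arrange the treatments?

Most people would start with that decitabine, but cytidine analogs transfer unreliably to invertebrate embryos. They can stop development while barely changing methylation, so your shifting cell clusters might reflect only injury.

Postpone the booking and compare decitabine, zebularine (10, 25, 50 and 100 µM) and the non-nucleoside inhibitor GSK-3484862 (around 5 µM), each with matched solvent. The last is effective and well tolerated in Nematostella, but needs checking in urchins.

Score cleavage, gastrulation, survival and larval form. Run shallow enzymatic methyl sequencing, with conversion controls, on at least three independent crosses. Calculate methylated CpG calls over total CpG calls, and subtract treated from paired control values.

Take the lowest dose that reliably demethylates while preserving gastrulation and body plan, even if the loss is slight. With mean loss d and standard deviation of paired differences s, detecting it at 80% power takes about 8(s/d)² + 2 crosses. Revisit your quote then.

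Reserve embryos from the final cultures to confirm global loss, and seek genetic evidence before attributing any cell type's response to demethylation.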